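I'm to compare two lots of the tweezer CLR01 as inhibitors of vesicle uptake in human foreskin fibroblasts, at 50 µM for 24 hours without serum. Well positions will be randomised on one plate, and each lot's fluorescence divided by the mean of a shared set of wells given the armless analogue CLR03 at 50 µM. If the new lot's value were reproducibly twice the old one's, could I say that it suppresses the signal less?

Edge effects are the obvious worry, but randomisation keeps them from systematically favouring either lot.

What catches my eye is division by a reference that may be active, which hides any effect it mimics. Dextran does this in worm embryos, collecting at the spindle and masking the enrichment of proteins measured against it. Here CLR03 can reduce viability above 16.7 µM, where CLR01 is still tolerated, so both lots may look weaker than they are.

To mislead me about their order, though, it would have to affect the two values unequally. They share one denominator, which cancels when I compare them. So yes, the new lot would be leaving twice as much signal. I'll run the plate as planned and report the ratio between lots.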